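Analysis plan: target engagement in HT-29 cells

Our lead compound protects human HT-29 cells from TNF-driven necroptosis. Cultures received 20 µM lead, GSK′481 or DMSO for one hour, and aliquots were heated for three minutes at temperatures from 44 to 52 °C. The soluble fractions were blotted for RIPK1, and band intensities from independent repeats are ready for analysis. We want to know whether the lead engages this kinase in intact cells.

An unchanged cellular melting curve is informative only if a known ligand moves that protein's curve in the same assay. This becomes a problem for endogenous RIPK3, whose reference inhibitor GSK′872 binds the purified kinase yet overlaps with vehicle in cells. A RIPK3 question would therefore need recombinant protein assays. Our target is human RIPK1, which GSK′481 does stabilize in cells, so the standard cellular thermal shift analysis applies.

We will normalize each band to the lowest-temperature sample of its treatment, fit a sigmoid to each repeat, and take the midpoint as the apparent melting temperature, Tm. For both compounds, we will report ΔTm = Tm(treated) − Tm(DMSO), with its spread across repeats.

Reproducible stabilization by the lead will count as evidence of cellular RIPK1 engagement. If GSK′481 shifts the curve and the lead does not, we will report no detectable engagement at 20 µM. Any run in which GSK′481 fails will be repeated. Our conclusions will concern RIPK1 alone.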